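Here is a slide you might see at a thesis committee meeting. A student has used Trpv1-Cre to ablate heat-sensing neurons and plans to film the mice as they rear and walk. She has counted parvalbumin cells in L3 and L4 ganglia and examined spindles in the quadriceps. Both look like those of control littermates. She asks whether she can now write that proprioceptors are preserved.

She has evidence only for the limb. Proprioceptors differ molecularly by target, and embryonic Trpv1 expression makes this driver recombine in some that supply back muscles and contact median motor column neurons. Back-type cells are scarce at L3-L4, so losing half lowers counts there by only about 5%.

She should compare three more things with littermates: parvalbumin/Runx3 neurons in T6-T9 ganglia, absolute numbers of innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on median versus lateral column motor neurons. How many actually die is unsettled, so she must count.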